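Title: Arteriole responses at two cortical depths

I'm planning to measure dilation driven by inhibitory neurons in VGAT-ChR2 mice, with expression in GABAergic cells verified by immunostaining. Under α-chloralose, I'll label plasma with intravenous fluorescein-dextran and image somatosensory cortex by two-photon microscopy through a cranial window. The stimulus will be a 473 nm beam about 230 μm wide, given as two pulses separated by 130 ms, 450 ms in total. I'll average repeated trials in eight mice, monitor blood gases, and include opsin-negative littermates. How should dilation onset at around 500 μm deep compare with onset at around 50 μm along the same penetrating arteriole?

What I am really timing is the widening of a fluorescent plasma column, which reflects smooth muscle relaxation whether it starts locally or is conducted along the wall. The blue beam also excites fluorescein, so illuminated frames must be excluded, and noisier images at depth could delay a threshold crossing. Dilation should mostly begin after the 450 ms stimulus, though, and fitting the rising phase of averaged traces limits that bias. If the neurons contributed nothing, opsin-negative littermates would show the same response, so a direct effect of light is covered.

Could pyramidal cells be supplying the signal through disinhibition or rebound? They would need to fire substantially to account for it. VGAT drives opsin across inhibitory classes, so the dominant effect is strong suppression of pyramidal firing, and a large rebound after brief stimulation under anaesthesia seems unlikely. Interneurons also have their own dilators, including nitric oxide. Glutamate receptor blockade could confirm this, but I don't expect rebound to determine the order of onset.

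I take light penetration more seriously, because blue light at 500 μm is probably only a few percent of its surface intensity, which might favour the top. Yet with milliwatt illumination, that can still recruit sensitive cells, and deep interneurons with ascending processes can be excited nearer the surface. Once cells fire, differences in spike latency amount to milliseconds, while vascular signalling takes hundreds of milliseconds. The order should therefore depend mainly on where coupling is fastest. Strongly nitric oxide-producing interneurons are enriched in deeper layers, and dilation readily conducts upstream towards the pia.

Provided the power is enough to recruit those deeper cells, I expect dilation to begin earlier at 500 μm than at 50 μm, by roughly a few tenths of a second, with deep onset around half a second to a second after the light starts. That would fit deep initiation and upward propagation, although timing alone cannot separate conduction from slower local coupling near the surface.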